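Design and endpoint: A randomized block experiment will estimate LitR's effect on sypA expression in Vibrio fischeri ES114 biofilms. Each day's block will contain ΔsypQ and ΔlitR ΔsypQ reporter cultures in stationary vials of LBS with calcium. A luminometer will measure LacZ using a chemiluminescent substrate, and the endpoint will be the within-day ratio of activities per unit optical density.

Add wild type and ΔlitR to every block. Blocking cannot cancel the deletion's influence: removing LitR roughly doubles reporter output without sypQ, but adds little with it. Assay aliquots, then lyse everything remaining, including films and wall deposits, as a plausible but unconfirmed correction for sampling bias. Normalize to protein, accepting only microscopically complete lysis and signals well above a promoterless control. Compare whole-vial fold effects between backgrounds. Retain the planned endpoint if they match, and otherwise substitute the intact pair's whole-vial ratio.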